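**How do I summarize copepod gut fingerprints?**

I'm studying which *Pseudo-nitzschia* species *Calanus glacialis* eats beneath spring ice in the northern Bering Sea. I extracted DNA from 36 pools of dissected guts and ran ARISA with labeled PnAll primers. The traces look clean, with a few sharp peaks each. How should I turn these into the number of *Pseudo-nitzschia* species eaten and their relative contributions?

Most people would keep the peaks in the expected size range, call each a species, and scale them to 100%. That fails here because the copepods may also eat *Fragilariopsis oceanica*, an ice-associated diatom that PnAll matches perfectly. Its 190 bp product passes the size filter. A gut containing only that diatom would appear to hold one *Pseudo-nitzschia* species, and in a mixed gut it would depress every true share.

Start by sizing some sequenced products on your instrument. Apply the offset you find, and keep single-base bins.

Next comes the step that matters most, which is putting each peak in one of three groups.

- The targets are 142 bp for *P. pungens*, 147 for *P. obtusa*, 150 and 151 for *P. seriata*, 168 for *P. delicatissima*, 178 for *P. arctica* and 180 for *P. granii*. Those last two sizes are one base above sequence predictions. *P. australis* shares 150 bp.
- The known non-target is *F. oceanica* at 190 bp.
- All remaining peaks are unassigned and could belong to other cold-water genera.

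For each pool, count the target species, merging the *P. seriata* genotypes, and quote that count plus unassigned peaks as an upper estimate. Each contribution is the species' signal divided by the summed target signal. If there are no targets, record zero species and leave contributions undefined. Show the other two groups separately as percentages of all signal.

Finally, see whether adding unassigned peaks to the denominator changes your dietary conclusions, and sequence those that do. This size list is regional and gut material may yield additional products, so sequence your frequent peaks at the outset and at intervals. Check available local diatom sequences for primer matches and expected lengths too. Your percentages will represent amplified ITS1 copies, which need not track cells eaten.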